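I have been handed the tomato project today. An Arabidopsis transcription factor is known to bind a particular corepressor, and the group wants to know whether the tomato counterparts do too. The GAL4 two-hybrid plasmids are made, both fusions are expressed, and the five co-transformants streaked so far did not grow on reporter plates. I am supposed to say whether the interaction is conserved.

Writing "lost in tomato" now would mistake a tiny sample for evolution. Real partners sometimes light up only 5–20% of colonies, and even at 20%, five picks all fail about a third of the time. That range rests on little evidence, so I need my own counts. I will patch 100 unpooled colonies for each species' pair and each empty-vector control, then compare the responding fractions. A minority above background that reappears after retransformation earns a pull-down. If none responds, I will write "not detected", with an upper bound near 3%.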